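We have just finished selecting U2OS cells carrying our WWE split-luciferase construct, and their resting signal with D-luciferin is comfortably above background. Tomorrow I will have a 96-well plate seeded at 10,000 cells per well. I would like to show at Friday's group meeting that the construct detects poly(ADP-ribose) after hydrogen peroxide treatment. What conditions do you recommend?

The customary several hundred micromolar peroxide suppresses this reporter's light and can make a sound construct seem broken. Expect the response to build only from about 12.5 to 50 µM.

Use 25 µM for 30 minutes. That window may shift with culture conditions, so add doubling doses spanning 3–200 µM if wells allow.

When possible, run matched cells with the nonbinding R163A WWE mutation in the N-terminal fragment, normalizing each line to its own vehicle mean. An increase absent from the mutant indicates poly(ADP-ribose). If both drop, suspect interference and use less peroxide.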